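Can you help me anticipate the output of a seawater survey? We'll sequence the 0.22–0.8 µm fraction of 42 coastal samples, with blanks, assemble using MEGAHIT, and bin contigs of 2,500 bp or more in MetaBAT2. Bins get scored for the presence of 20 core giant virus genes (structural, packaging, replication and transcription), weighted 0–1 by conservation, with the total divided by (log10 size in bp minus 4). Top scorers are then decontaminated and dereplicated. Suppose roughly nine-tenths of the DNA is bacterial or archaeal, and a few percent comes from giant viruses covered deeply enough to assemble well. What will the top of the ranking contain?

The top of the ranking will be dominated by real giant virus bins, especially fairly complete genomes carrying most of the core genes. In coastal water of this size fraction, expect mainly Imitervirales and Algavirales.

With so much cellular DNA, it is reasonable to wonder about bacteria and archaea scoring through their own polymerases, helicases and transcription factors. They will collect some points, but they generally lack the giant virus major capsid protein, packaging ATPase and late transcription factors. To rank highly, a bin needs much of the set together. Since you score presence, having abundant reads or extra copies of a homologue adds nothing.

The size term widens the gap. A 300 kb viral bin is divided by about 1.5, and a 3 Mb bacterial bin by about 2.5, so the bacterium would need roughly 1.7 times the weighted gene total just to tie, when it will actually have far less. Small cellular fragments get a gentler divisor but contain even fewer markers. Most eukaryotic cells are removed by the 0.8 µm filter.

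Because the viruses are covered deeply enough to assemble, their small share of the DNA will not hold them back. Partial viral genomes will grade into cellular bins further down the list, while the leaders should mostly need only stray contigs removed and repeat recoveries collapsed by your planned cleanup.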